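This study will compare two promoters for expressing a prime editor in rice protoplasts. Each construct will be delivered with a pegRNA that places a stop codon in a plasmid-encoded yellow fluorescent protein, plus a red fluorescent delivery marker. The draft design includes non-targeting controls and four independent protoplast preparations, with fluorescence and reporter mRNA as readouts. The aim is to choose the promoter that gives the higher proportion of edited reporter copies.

**Primary endpoint.** Promoters will be compared by deep amplicon sequencing, using exact intended edits divided by all aligned reads. Indels will be tabulated separately. DNA and fluorescence will be sampled together at about 48 hours.

**Added control.** Each promoter will also drive Cas9 H840A nickase without reverse transcriptase, paired with the same pegRNA and any second nicking guide. Nickase targeting can reduce reporter protein without editing, so a promoter could otherwise win merely by producing more background. Neither stable mRNA nor the red marker excludes this. Its size in rice cannot be assumed from human cells and will be measured here.

**Secondary endpoints.** Yellow-to-red ratios for the non-targeting (N), nickase (K) and editing (P) groups will give total loss, 1 − P/N, background, 1 − K/N, and approximate editing-associated loss, 1 − P/K.

**Interpretation.** The last estimate is unvalidated and presumes multiplicative effects, equal background from both enzymes, and nonfluorescent edited copies. We will check it against sequencing across preparations, and sequencing will take precedence. Unsequenced samples will be reported only as protein reduction, with editing unmeasured and probably lower.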